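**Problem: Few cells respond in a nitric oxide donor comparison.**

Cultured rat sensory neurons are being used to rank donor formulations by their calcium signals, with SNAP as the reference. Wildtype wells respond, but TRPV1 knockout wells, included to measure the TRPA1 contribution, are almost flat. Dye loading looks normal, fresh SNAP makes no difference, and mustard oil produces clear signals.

**Possible cause:** TRPA1 may be less responsive without its partner. In mouse cultures, deleting TRPV1 can reduce slow, TRPA1-mediated SNAP responses to background, whereas briefly blocking it preserves most. Concentrated mustard oil can mask this deficit. Flat wells therefore do not prove that TRPV1 carries the whole signal.

**What to do:**

1. Give wildtype wells 1 µM BCTC or 100 µM AP-18, beginning three minutes before a five-minute SNAP application. Score onsets before and after about one minute separately.
2. If BCTC removes only fast responses and AP-18 removes slow ones, suspect impaired TRPA1 in the knockout.
3. Attempt rescue with 100 µM forskolin plus 50 µM m-3M3FBS for ten minutes, keeping untreated wells for comparison. Sensitized double knockouts, if available, should respond to ATP but barely to SNAP.
4. Pilot each formulation, measuring signal size as well as counts.

**Limits:** Support for this explanation is slim and findings differ among laboratories, so verify it in rats. Weak agonists do not all fail this way, as lidocaine still activates many TRPV1 knockout neurons.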